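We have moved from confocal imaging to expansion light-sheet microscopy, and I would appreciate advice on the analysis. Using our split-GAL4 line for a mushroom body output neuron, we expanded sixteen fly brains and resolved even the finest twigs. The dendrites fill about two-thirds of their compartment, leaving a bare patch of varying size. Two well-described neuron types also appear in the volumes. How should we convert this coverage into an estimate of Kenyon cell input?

Confirm the dendrite's extent outside this line before estimating input. Limited evidence suggests that a driver can truncate its own neurons, and sharper imaging of more brains would simply record the same stunted shape.

Measure compartment coverage for the two known types and compare it with other lines. If both fall short, suspect your driver. Next, image the target under the same reporter and expansion protocol using a line sharing neither hemidriver, recognizing it by soma and axon. Keep two-thirds if it recurs, and use full coverage if the compartment fills. Pending that, calculate both.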